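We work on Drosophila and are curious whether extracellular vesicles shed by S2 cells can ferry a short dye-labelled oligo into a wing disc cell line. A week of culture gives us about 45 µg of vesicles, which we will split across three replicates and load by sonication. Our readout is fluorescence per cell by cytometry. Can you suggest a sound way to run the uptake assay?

Ordinarily, loaded vesicles are washed by ultracentrifugation, yet re-pelleting 15 µg even once can leave virtually no signal to detect. Instead, sonicate in a buffer your cells tolerate and apply each sample whole. Treat neighbouring wells with vesicle-free oligo, matching buffer and final concentration, which is all the oligo added divided by well volume. Incubate, rinse the cells, and take the difference in fluorescence as the vesicle effect. Fly vesicles may behave differently, and data are sparse, so compare fluorescence on capture beads before and after any wash you hope to use.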